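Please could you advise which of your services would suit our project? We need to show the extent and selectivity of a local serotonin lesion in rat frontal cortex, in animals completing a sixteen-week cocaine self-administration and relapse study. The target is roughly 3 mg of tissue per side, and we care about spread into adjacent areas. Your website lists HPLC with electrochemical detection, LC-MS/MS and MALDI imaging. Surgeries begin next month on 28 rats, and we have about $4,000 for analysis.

HPLC with electrochemical detection is the best fit. It has ample sensitivity for 3 mg of cortex, and measures serotonin and 5-HIAA for depletion alongside noradrenaline and dopamine for selectivity.

Before surgeries begin, though, add an early verification group. Serotonin returns after a local lesion, probably through axon regrowth, so by sixteen weeks orbitofrontal tissue may be at sham levels and medial prefrontal tissue only partly depleted. Treat the final samples as a measure of recovery, and don't exclude rats for normal values. Cocaine exposure can also shift monoamine levels. Take four identically lesioned rats and four shams at two weeks, usually enough for a large depletion, and ideally the same at eight, since the pace of recovery is uncertain. Request any protocol amendment now. If depletion must persist through relapse testing, move that second collection to match it, and consider lesioning through guide cannulae after acquisition, provided acquisition isn't itself your question.

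For spread, collect separate punches from the target and two adjacent areas. Compare each with the same area in shams, since serotonin can rise in neighboring cortex. Pooling hemispheres, if the lesion is bilateral, gives 24 samples from the two-week group, eight target samples from the second collection, and 28 target samples at the end. Those 60 samples fit your budget at about $65 each, so please get a quote before fixing numbers. Bank the remaining adjacent punches, since spread is best judged early. If money is tight, run fewer of the final samples.

LC-MS/MS is worth choosing if you also need cocaine and its metabolites, or much smaller punches. MALDI imaging gives a spatial map, but cortical serotonin needs derivatization, is harder to quantify, and is unlikely to be affordable across 28 rats. Serotonin transporter immunostaining in a few extra early brains would map the boundary more cheaply.

At collection, use unfixed brains, dissect quickly on a cold plate, freeze in preweighed tubes, store at minus 80 °C and ship on dry ice. Keep the interval since the last cocaine session constant, and photograph each punched slice so that odd values can be checked against placement.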